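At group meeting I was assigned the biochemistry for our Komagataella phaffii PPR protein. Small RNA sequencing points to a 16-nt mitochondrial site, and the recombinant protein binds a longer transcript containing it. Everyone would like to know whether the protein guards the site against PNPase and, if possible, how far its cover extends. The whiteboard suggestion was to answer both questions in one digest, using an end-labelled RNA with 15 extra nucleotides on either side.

These questions need two substrates. On the whiteboard RNA, PNPase could take hold of the downstream flank and degrade the entire site, presumably knocking the protein off as it goes. Even a tail of around 8 nt may permit that. A blank lane would leave both questions open.

First I will settle the site's length. I expect about one nucleotide per repeat, but software can overlook fungal repeats, so if the native motif has a longer form I will take all of it.

Then comes the essential step. The protection RNA must stop 0–1 nt after the site and have a 3′ hydroxyl. I will keep up to 2 nt upstream and label the 5′ end.

For a first attempt, I will leave trace RNA with about 1 µg protein in 15 µL on ice for 20 minutes. I will then digest for 30 minutes at 25°C using 0.2 µg PNPase, with magnesium and phosphate at 2 mM each, and run a denaturing gel.

My readout is the intact band in the digest divided by the intact band with protein alone, which corrects for any nuclease in my prep. I should not expect a shorter product or insist on complete survival.

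With no size change to lean on, I need three controls. Swapping in BSA should leave the RNA degraded, raising the protein dose should save more of it, and a nonbinder of similar size and composition should be lost. If I see no protection, I will gel-shift that exact RNA before giving up on the site.

For the extent of cover, I will try yeast Dis3 on a second RNA with about 9 nt upstream and 12 nt downstream. The product should equal the upstream flank plus the site plus 3–5 nt, which means 28–30 nt for a 16-nt site.

This reasoning comes from qualitative work on a single protein, and other labs' results are mixed. I will check it by giving PNPase the second RNA too, bearing in mind that flanks can change folding. Whether the protein stabilizes anything in mitochondria will remain a separate question.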